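"This gene switches on without new protein," you might say, seeing its RNA fully induced after two hours with translation blocked. But at one hour it may have been strongly inhibited. Some transcripts make up the lost ground, probably because the blocking drug stresses cells and removes feedback repressors.

Or you might say, "This knockout hardly worked," on finding the protein in most surviving sperm precursors a week after inducing deletion in a mouse. In fact the cells that lost it may already be dead. The mechanisms differ, but each system has had time to cover its tracks.

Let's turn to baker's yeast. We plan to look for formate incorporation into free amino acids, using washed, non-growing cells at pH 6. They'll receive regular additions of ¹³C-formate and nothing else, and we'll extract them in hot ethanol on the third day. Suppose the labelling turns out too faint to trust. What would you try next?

Notice the long gap between starting the process and inspecting it. Where material is being replaced, a faint final signal may be the remnant of a stronger one. Our labelled and control pools could converge, as those RNA levels do, with unlabelled molecules coming to dominate like the cells that escaped deletion. We would then underrate the yeast.

We have a specific reason for suspicion. In non-growing Komagataella phaffii, formate label in most free metabolites recedes by 72 hours despite refeeding, probably because starving cells recycle unlabelled biomass. Baker's yeast needs its own check. So sample at 2, 24 and 72 hours, starting with serine and methionine, and track formate consumption between feeds. If you can manage just one harvest, take it near 24 hours, or earlier if consumption plunges.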